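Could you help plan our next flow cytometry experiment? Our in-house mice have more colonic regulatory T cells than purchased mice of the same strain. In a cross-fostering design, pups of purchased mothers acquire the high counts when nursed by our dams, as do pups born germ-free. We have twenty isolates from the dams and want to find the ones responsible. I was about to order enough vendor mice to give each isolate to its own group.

Hold that order and breed more in-house mice. Fostering hands over a community, whereas a single isolate may need companions that vendor and germ-free animals both lack. You could miss the very strain you want.

First, pilot antibiotics in your own colony, beginning with two weeks of vancomycin at 0.25 g/L in the water. You need the excess cells to disappear and stay away through your staining day. Sequencing should show that candidates are depleted while part of the community remains.

Next, withdraw the drug and gavage individual isolates daily for eight days. Run untreated and antibiotic-only colony mates, both given saline, in every cytometry batch. Score each isolate as (isolate − antibiotic-only) / (untreated − antibiotic-only).

Include treated groups given an unrelated commensal or all twenty isolates. The approach rests on narrow evidence, and the pool checks that your trait can be restored at this age.

Try hits in vendor and germ-free mice last, without discarding those that fail. If no drug keeps counts down, use pools and leave-one-out mixtures in vendor mice.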